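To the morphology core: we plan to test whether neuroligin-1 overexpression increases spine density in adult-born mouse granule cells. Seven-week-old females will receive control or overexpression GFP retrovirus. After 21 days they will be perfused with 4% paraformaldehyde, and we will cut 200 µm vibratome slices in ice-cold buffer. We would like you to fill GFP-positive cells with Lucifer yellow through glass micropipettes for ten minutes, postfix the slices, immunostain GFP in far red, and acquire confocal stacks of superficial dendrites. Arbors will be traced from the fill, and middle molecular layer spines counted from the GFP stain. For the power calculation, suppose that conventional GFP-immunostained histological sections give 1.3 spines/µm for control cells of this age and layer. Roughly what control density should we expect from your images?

We need to ask whether anything between the mouse and the image would add or remove spines relative to conventional sections. The ice-cold slicing is the first candidate, because chilling and rewarming living hippocampal slices can cause spines to retract and then regrow in excess. But our tissue has already been perfused with 4% paraformaldehyde, so its dendrites cannot remodel. The blade can sever branches, which shortens the traced arbor without changing density along intact segments.

Next we impale the cell for ten minutes. In a living cell under whole-cell recording, soluble GFP could escape into the pipette, leaving thin spines too dim to count. Here the GFP has been crosslinked in place, so it should stay in the spines while the dye enters. Overfilling can damage an occasional dendrite, but that gives us no reason to expect a general shift.

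We then postfix and stain. Extra fixation might mask some epitopes, although GFP generally stains well after paraformaldehyde. Antibody may not reach the middle of a 200 µm slice, but we are imaging superficial dendrites, where access resembles that in thinner sections.

At the microscope, could Lucifer yellow contaminate the count? It overlaps with native GFP fluorescence, but is essentially unexcited by the laser used for far red. A bright fill might reveal additional thin spines, yet we are counting from the GFP stain, just as in the reference. Finally, we divide by dendritic length, which depends somewhat on shrinkage, but nothing stated suggests a substantial difference between these two aldehyde-fixed preparations.

With cell age, layer and counting label all matched, we can be fairly confident that the reference carries over, allowing for ordinary variation between animals and observers. We should use about 1.3 spines/µm as the control density in the power calculation.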